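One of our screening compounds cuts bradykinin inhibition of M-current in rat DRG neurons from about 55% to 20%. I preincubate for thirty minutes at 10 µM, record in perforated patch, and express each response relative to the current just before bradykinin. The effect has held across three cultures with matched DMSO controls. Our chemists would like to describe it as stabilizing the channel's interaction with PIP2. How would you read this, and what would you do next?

The effect sounds real, but for now I'd say only that the compound reduces bradykinin inhibition of M-current. My first suspicion is the signalling pathway. In DRG neurons, bradykinin acts largely through B2 receptors, PLC, IP3-mediated calcium release and calmodulin, so receptor block, PLC inhibition or store depletion during those thirty minutes would all give your result. Next comes a direct opener effect, which can blunt inhibition, and only then a specific change in PIP2 interaction.

First, reanalyse your recordings for absolute current density, holding current and deactivation kinetics before bradykinin. Normalizing hides baseline changes: a smaller current could mean inhibition has already partly happened, while a larger, more slowly deactivating one suggests an opener. Acute application with an activation curve would check the latter.

The quickest new experiment is calcium imaging with the same preincubation and matched DMSO, using your usual bradykinin concentration. Apply it once per coverslip because it desensitizes, and count responders as well as amplitudes. A smaller calcium signal puts the compound upstream of the channel. In that case, 1 µM thapsigargin in calcium-free solution on separate coverslips will show whether stores are depleted, and another Gq agonist, such as a PAR2 peptide, will show whether the effect is receptor-specific. Normal calcium signals move attention to calmodulin or the channel.

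To test the chemists' idea directly, express Kv7.2/7.3 with a voltage-sensitive phosphatase in CHO or HEK cells, which removes PIP2 without receptors or calcium. Higher apparent affinity should give slower or smaller current loss and usually faster recovery, while a PH-domain reporter shows unchanged lipid depletion. Include 10 µM retigabine to see whether an ordinary opener does the same, and test your compound at 1, 3 and 10 µM. If that looks promising, a leftward shift of the diC8-PIP2 concentration-response curve in inside-out patches would justify saying it increases apparent PIP2 affinity. If it is negative, test whether the compound protects against a direct calcium rise with ionomycin.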